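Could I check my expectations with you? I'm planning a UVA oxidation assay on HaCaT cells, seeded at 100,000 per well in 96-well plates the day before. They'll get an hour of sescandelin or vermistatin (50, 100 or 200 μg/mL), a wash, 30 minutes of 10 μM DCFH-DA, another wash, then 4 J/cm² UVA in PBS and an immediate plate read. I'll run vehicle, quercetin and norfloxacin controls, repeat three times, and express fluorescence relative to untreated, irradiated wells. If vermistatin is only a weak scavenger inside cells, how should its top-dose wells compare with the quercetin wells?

The top-dose vermistatin wells should be clearly brighter than the quercetin wells, sitting near or modestly below the irradiated vehicle control.

UVA generates oxidants that convert the trapped probe to fluorescent DCF. Quercetin should suppress that substantially, whereas a weak scavenger will intercept only a little, particularly after two washes have removed some of it.

I do pause at 200 μg/mL, which is roughly 0.6 mM. Dead or detached cells don't retain the probe, so could toxicity make vermistatin look as good as quercetin? If quercetin halves the signal, say, you would need to lose something approaching half the monolayer, or make it leaky, within the roughly two hours between dosing and reading. That takes rapid, severe damage, which is much harder to cause than growth inhibition over a day or two. Your exposure lasts only an hour, vermistatin isn't a detergent-like molecule, and 100,000 HaCaT cells per well will form a confluent, firmly attached sheet. Reading immediately after irradiation also leaves little time for delayed death. Some cell loss is possible, but enough to close that gap seems unlikely, and your vehicle wells cover the solvent's contribution.

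With untreated, irradiated wells set to 100%, I'd expect norfloxacin above that, vehicle close to it, top-dose vermistatin at or somewhat below it, and quercetin distinctly lowest.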